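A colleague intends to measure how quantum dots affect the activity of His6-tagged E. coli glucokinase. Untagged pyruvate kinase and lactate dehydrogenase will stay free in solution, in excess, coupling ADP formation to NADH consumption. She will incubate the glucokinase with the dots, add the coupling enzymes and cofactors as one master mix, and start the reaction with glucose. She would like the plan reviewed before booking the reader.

Go ahead with the master mix as planned. It is a sound way to supply the coupling system, and it helps every well receive the same reagents.

The sequence of additions becomes a concern when several His6-tagged multimeric enzymes of a cascade cross-link particles into shared clusters. For E. coli glycolytic enzymes on nanoplatelets, adding them in pathway order, about 10 minutes apart, gives higher flux than premixing. Results differ between labs, so even there the gain should be checked against a premixed control.

Here, only glucokinase binds the dots. The other two enzymes remain in solution to report the ADP it produces, which leaves no binding order to choose. Because they are in excess, the rate of NADH loss reflects the glucokinase step. Staggering their addition would merely lengthen the setup.

The ordinary controls for a coupled assay are enough: glucokinase without dots, incubated in the same way, and a blank with dots but no glucokinase. She should book the reader, add the coupling reagents together, and compare the initial rates of bound and free enzyme.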